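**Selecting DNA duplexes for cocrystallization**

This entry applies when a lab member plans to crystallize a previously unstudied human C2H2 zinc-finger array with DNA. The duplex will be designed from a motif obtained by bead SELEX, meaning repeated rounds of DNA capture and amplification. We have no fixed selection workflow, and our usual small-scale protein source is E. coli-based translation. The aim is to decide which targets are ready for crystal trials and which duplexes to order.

1. Make the selection protein as an N-terminal eGFP fusion in wheat germ extract. For reasons still uncertain, about half of human C2H2 arrays then give bead SELEX motifs, versus under a fifth from E. coli-based translation or HEK293 lysate.
2. Retry blanks in lysate, and file second failures as unresolved, because an empty selection doesn't show that a target cannot bind DNA.
3. Judge by reproducible motifs, preferably confirmed independently, because failed preparations often look normal on blots. Order duplexes for the targets that pass.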